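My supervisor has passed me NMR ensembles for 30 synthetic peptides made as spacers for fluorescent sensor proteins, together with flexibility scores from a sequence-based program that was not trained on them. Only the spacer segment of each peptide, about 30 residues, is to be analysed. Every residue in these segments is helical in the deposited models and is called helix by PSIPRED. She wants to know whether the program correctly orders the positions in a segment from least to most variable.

Before correlating anything, I should ask whether the program could get credit too cheaply. That happens when a profile mixes loops with helices or strands. Loops usually vary more, so merely recognizing them produces a positive correlation. In such data, a predictor has to beat a rule ranking predicted coil over strand over helix.

Here, though, all the scored residues are helical, both as observed and as predicted. There is no contrast between structural classes to exploit. The rule would assign one value everywhere, and its correlation would be undefined. The ordinary correlation answers her question, so I will go ahead with it.

I will start by superposing each peptide's models in ten-residue windows slid along the spacer. Each position gets the mean of its RMSDs from the windows it belongs to, which stops overall reorientation from counting as local variation.

Then I will make sure that larger program scores mean greater flexibility, rank the scores and RMSDs within each segment, average any tied ranks, and take the Pearson correlation of the two rankings. That gives 30 Spearman coefficients. I will show their distribution, quote the median and test them against zero with a Wilcoxon signed-rank test. Peptides are the units, because neighbouring residues are not independent. If some peptides are near duplicates, I will group them first.

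I will also plot the profiles. Helices often fray at their ends, and she will want to see whether agreement lies there or extends through the middle. For any strongly negative case, I will read the deposition for cross-links, bound molecules or poorly restrained stretches.

If the coefficients are consistently positive, I can tell her that the program tracks the ordering of local variability in these helices, with the median showing how closely. Ensemble spread depends partly on restraint density, so how far and how fast the residues move remains a question for relaxation experiments.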